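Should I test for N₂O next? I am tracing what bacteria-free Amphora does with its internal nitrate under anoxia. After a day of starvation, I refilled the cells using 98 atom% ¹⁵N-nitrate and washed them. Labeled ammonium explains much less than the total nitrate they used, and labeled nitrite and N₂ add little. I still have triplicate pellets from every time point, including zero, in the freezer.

Best answer: Thaw your time-zero pellets first. Starved cells can retain enough old nitrate to end up only about half labeled after refilling, and ammonium made from that old nitrate is invisible to your tracer assay.

Measure f = ¹⁵N-nitrate / total nitrate in the pellet extracts. Assuming no nitrate uptake afterward, divide each product's excess ¹⁵N gain by f, and compare the sum with total nitrate used. If f were 0.5, an apparent 48% recovery would really be 96%. Go looking for N₂O if there is still a hole.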